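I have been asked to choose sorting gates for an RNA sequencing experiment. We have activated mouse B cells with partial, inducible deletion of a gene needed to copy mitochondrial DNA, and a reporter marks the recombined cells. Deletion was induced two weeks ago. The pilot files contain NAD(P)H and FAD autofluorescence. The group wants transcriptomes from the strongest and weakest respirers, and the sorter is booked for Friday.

A high FAD/(NAD(P)H+FAD) can belong either to a respiring cell or to a chronically defective one whose NAD(P)H never rose with activation. If I label the low tail "weak", as acute inhibition would suggest, I could get the sequencing groups backwards.

So I need another pilot before drawing gates. I'll compare reporter-positive cells with their reporter-negative neighbors, both resting and activated, within matched subsets. I must also check that the reporter leaks into neither channel. Are the activated mutants still about as dim as resting cells?

Glucose could change the gap, so aliquots get 45–60 minutes with or without it, at a steady temperature. Then comes the deciding test. I'll take baseline medians, titrate oligomycin around 10 µM, and follow NAD(P)H until it levels off. A population that brightens is respiring. One that starts with a high ratio and hardly moves is my candidate weak group.

Not every lab sees this reversal, so I'll measure oxygen consumption in trial-sorted fractions before naming them. The sequencing cells will come from an untreated aliquot.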